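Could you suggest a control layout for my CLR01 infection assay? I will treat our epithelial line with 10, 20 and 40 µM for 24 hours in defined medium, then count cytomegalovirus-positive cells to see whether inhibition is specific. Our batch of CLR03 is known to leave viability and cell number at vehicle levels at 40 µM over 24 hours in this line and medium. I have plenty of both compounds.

What settles this is that your CLR03 batch is already cleared at your highest dose, in the cells, medium and exposure you will use. In serum-free human fibroblasts it lowers metabolic viability above about 17 µM, which is why pairing normally stops at 15 µM there. Your system does not have that problem.

Match every dose. Plate vehicle and both compounds at 10, 20 and 40 µM, keep routine viability wells alongside, and assess specificity by comparing CLR01 with CLR03 at all three concentrations.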